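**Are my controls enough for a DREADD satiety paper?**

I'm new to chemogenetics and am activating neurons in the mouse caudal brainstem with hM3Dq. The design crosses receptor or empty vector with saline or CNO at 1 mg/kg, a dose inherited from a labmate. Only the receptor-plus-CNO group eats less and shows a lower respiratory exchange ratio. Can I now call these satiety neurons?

**Accepted answer**

Not yet. Your four groups show that activating the neurons causes the response, but they leave open what kind of response it is. At 1 mg/kg, some circuits send mice into something resembling torpor. A chilled mouse with a slowed metabolism eats little and runs on fat, and this would appear in exactly the group where you saw your effect.

Add 0.03, 0.1 and 0.3 mg/kg to your existing treatments. For each, measure body temperature just before dosing, two hours afterwards and the next day. Export energy expenditure from the calorimeter in hourly bins, because suppression can be brief. Note the room temperature too, as ordinary housing is cool enough to favour torpor.

You are looking for the least CNO that reduces eating while temperature and expenditure match saline. Use that for your feeding figures. Evidence for 0.03 mg/kg is narrow, and receptor expression varies, so let your own measurements decide. Should the effects prove inseparable, say so.

Finally, test conditioned taste avoidance before writing "satiety". A warm mouse can still feel sick.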